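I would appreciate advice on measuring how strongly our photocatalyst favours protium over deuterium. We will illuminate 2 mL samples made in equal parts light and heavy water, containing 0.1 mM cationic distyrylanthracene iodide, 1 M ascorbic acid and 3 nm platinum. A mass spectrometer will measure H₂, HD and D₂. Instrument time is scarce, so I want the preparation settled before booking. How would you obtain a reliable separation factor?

Your main risk is having no product to analyse. At least one cationic distyrylanthracene iodide fails to aggregate at 0.1 mM in ordinary 1 M aqueous ascorbic acid and gives no detectable hydrogen. Its aggregates are productive, but the concentrated donor does not create them. Isotope ratios from such a mixture would describe instrument background.

Make 1 M sodium iodide in your mixed water and include 50 µL in each 2 mL sample. Use about 8 µM platinum and acidity equivalent to pH 4. Combine rapidly and avoid a heating and slow cooling cycle, which leaves that dye with roughly a tenth of its output.

Since your solvent differs, prepare a companion vial with mixed water replacing the salt stock. Compare their ultraviolet-excited emission and scattering, then purge with nitrogen, stir under white light at 100 mW/cm² and check for gas.

From calibrated, background-corrected amounts, calculate (2H₂ + HD)/(HD + 2D₂), and divide by the liquid's exchangeable H/D ratio, counting the ascorbic acid's contribution. Keep the iodide if it raises output, and book the spectrometer once you have an aggregated, productive sample.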